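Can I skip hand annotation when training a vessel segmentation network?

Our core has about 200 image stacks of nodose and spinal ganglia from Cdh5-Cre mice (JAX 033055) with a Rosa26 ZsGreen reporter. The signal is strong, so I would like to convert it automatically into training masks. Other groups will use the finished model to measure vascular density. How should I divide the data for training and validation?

Split by animal, but fix the labels first, or your network will probably learn that neurons are vessels. Besides endothelium, 033055 marks almost all nodose and dorsal root ganglion neurons, likely a permanent record of brief embryonic Cre expression. Stellate sympathetic neurons escape, so they cannot vouch for your tissue.

Co-stain new sections for CD31 and NeuN, and draw masks around CD31-positive tubes. Count ZsGreen-positive neurons too, since this pattern is not established for every reporter. Tie2-Cre offers comparison images without dorsal root neuron labeling, although blood-derived cells will still need excluding.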